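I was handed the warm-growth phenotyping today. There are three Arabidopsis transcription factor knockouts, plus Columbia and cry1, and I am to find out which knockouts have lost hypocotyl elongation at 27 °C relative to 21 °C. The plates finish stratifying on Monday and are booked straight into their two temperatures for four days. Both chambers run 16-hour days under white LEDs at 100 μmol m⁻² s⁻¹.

I need Columbia to respond well, but with long days, bright light and immediate warming, CRY1 will mask most of its elongation. I could dim to about 10 or try short days. Keeping the chamber settings is easier, so I'll give everything four days at 21 °C, then move half to 27 °C for four more. I'll compare 100 × (warm mean − cool mean)/cool mean across genotypes. On that schedule, cry1 should score below Columbia, reversing their order. That expectation has limited support, so I'll pilot those two first.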